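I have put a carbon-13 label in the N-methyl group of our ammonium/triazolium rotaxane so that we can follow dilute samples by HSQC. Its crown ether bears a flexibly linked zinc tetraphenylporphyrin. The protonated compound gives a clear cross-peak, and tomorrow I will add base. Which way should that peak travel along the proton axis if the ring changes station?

Look roughly 0.6 ppm downfield, although porphyrin-free shuttles would suggest upfield. Your protonated dication is probably the more tightly folded form, with its porphyrin already shielding the empty triazolium. The arriving crown disrupts this contact and replaces only part of the shielding.

Record HSQC spectra before and after adding base. Because precedents are few and the mechanism is inferred, also take ordinary proton spectra of a stronger sample. A triazolium C–H change near +1.5 ppm will independently support the ring's arrival.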